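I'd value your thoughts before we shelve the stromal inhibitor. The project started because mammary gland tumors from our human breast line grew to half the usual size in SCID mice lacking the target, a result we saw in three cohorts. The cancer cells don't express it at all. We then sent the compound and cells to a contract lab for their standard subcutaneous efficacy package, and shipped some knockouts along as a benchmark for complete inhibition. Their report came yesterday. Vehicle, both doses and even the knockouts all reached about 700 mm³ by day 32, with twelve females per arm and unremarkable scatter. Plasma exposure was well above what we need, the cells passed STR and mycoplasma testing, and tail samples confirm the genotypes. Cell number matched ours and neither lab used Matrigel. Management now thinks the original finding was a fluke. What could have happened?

The implantation site is the likeliest explanation. Your tumors grew in the mammary gland, while theirs grew under the skin. A stromal target supplied by mammary fat, fibroblasts or macrophages may be absent or unnecessary there. Because the knockouts also lost their advantage, that model couldn't have revealed an on-target drug effect, and it doesn't overturn your three cohorts.

Before shelving it, I'd do the following:

1. Confirm exactly where they injected, and request any saved tumors. Compare target staining and stromal content with your wild-type mammary tumors.
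2. Implant wild-type and knockout females in either the fourth mammary fat pad or the flank, about twelve per group, using one cell preparation and blinded measurements. Test for an interaction between genotype and site. Inject under direct view, since a missed fat pad gives you a subcutaneous tumor.
3. Add vehicle and high-dose arms in wild-type fat pads. Start dosing at implantation to approximate the knockout, and measure target inhibition in the tumor.

Also ask whether their controls were vendor SCIDs, since background or microbiota differences could distort the comparison. Littermates address that.

If the knockout effect returns and the drug matches it, move on to established tumors. If only the knockout works, investigate the compound or a function it doesn't block. If neither works in the fat pad, shelving becomes reasonable.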